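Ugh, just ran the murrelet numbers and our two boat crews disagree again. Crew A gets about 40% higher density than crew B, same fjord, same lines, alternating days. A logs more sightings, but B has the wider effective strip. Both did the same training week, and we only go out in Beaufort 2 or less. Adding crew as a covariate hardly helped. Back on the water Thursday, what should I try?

On Thursday, test both crews' distance estimates first. Density scales inversely with strip width, so B judging long or A judging short could explain much of the gap, and a crew covariate cannot correct that. It wouldn't explain A's extra sightings unless truncation is dropping B's, so I also suspect B is scanning too wide and missing birds near the line.

Beforehand, compare untruncated sightings per kilometre, birds per kilometre, mean group size and distance histograms by crew. Then work through these:

1. Check distance bias. Have each observer independently estimate 20 to 30 buoy distances from about 10 to 150 m, against a rangefinder, and check angles if you use them. Retrain anyone consistently off by more than 10 to 15%, and repeat a few targets each morning.
2. Look for misses near the line. Murrelets dive or move away ahead of the boat, so late detection gives fewer sightings and a deceptively wide strip. A dip near zero in B's histogram is the clue. Put an independent observer on each boat, watching ahead and silently logging birds. If B misses more, concentrate their search forward, match boat speeds and record birds where first seen.
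3. Compare counting rules. If A has more sightings but smaller groups and similar birds per kilometre, they are splitting pairs that B lumps. That alone should largely cancel in density, whereas including flying birds or recounting flushed ones would not. Agree on one written rule for each.

If you can, run both crews over the same lines that day, about 30 minutes apart, swapping the lead and, if they differ, the boats. That removes most of the daily and tidal variation, though one day may not settle it.

Should the gap persist, mix observers between crews and balance them across lines, which protects the trend, and use double-observer trials to estimate detection on the line. Keep the buoy results, as they may let you correct this season's earlier distances.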